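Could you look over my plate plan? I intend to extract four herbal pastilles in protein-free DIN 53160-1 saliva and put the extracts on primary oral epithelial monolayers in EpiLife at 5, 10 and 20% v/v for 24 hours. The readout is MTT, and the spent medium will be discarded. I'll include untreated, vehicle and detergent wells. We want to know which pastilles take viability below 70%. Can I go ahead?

Yes, this design suits your question. Protein-free saliva becomes a problem in these cultures when cytokines are measured, because it can push IL-8 up about 15-fold with no product present. Your only readout is MTT, and that stays normal with this recipe, in these cells and this medium, over your concentration range and exposure time. You have no need for 3D tissue or a preliminary cytokine titration.

Seed the plates evenly, and expose replicate wells at each concentration, with the three controls you listed. After 24 hours, remove the medium and rinse gently before adding MTT. Keep the customary cell-free extract wells, as plant ingredients can be colored or reduce the dye directly.

Subtract background absorbance, divide each treated value by the corresponding vehicle mean, and multiply by 100. Confirm that the detergent wells show the expected loss of signal, and repeat on independent cultures as you normally would.

Run the screen as planned, and flag each pastille at the lowest concentration that brings viability under 70%.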